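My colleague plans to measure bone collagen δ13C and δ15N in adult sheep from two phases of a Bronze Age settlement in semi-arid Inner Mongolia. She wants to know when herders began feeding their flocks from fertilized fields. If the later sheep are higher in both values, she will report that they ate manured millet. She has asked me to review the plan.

The plan needs a subtraction, because weeds could produce that pattern. The region's wild annual C4 herbs run about 2‰ above biennial and perennial C3 herbs in leaf δ15N. Labs disagree on this, so she should establish the local C4-minus-C3 offset from plants growing together on unmanured ground. She should multiply it by the between-phase increase in C4 nitrogen share, estimated from δ13C and forage nitrogen content, and deduct that from the δ15N rise. I recommend proposing manured millet only if the remainder clearly exceeds its uncertainty.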